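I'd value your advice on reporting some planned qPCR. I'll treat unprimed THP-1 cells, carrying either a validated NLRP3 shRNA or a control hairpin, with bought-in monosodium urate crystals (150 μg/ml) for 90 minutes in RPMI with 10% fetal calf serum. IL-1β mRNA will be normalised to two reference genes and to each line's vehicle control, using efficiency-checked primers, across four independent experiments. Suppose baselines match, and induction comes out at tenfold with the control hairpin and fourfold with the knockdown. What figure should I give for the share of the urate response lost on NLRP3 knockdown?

I'll start with what no response would look like: onefold, since each line is normalised to its own vehicle. The induced increments are therefore nine and three baseline units, and matching baselines make them directly comparable. Comparing ten with four gives 60%, but that includes transcript that was there without urate. On that scale, even abolishing the response would score only 90%.

Next I ask what the assay detects. It measures IL-1β transcript, whereas NLRP3's best-known job is activating caspase-1 to process the protein. Does that make a knockdown effect implausible? I don't think so, because released IL-1 or other downstream signals can feed back on transcription. These data wouldn't establish that route, or measure secretion, but the arithmetic is unaffected.

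Could something else in the crystals give the signal? Endotoxin induces this transcript rapidly in serum, and a vehicle control wouldn't expose it. But if direct endotoxin signalling explained everything, I'd expect similar induction in both lines, since it doesn't require NLRP3. It could contribute to the residual response, so I'd check the lot's endotoxin specification, but nothing here justifies adjusting the figure.

I'd report about two-thirds, or 67%, calculated as (10 − 4)/(10 − 1). My wording would be: “NLRP3 knockdown reduced the urate-induced increase in IL-1β mRNA above baseline by about 67% at 90 minutes (tenfold versus fourfold induction).” I wouldn't call the remaining third NLRP3-independent, because a knockdown leaves some protein behind.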